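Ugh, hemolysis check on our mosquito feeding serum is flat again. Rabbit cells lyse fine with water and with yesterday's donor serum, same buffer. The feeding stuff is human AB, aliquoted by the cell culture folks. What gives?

Your AB serum has most likely been heat-inactivated. Cell culture groups often buy it that way or give it 30 minutes at 56 °C before aliquoting, which destroys complement activity. Lysis with yesterday's donor serum shows that your cells and buffer are fine.

I'd work through it in this order:

1. Ask who aliquoted it, and check the original bottle and certificate for heat treatment. If it was heated, it can't be rescued and you need different serum.
2. If it wasn't, ask about handling. Long thaws at 37 °C, weeks in the fridge, storage at -20 °C and repeated freezing all cost activity, and culture-grade serum may have little to begin with. Test an unopened bottle if there is one.
3. Check whether it is true off-the-clot serum or converted from plasma, since processing and residual citrate can impair complement. If mixing it 1:1 with donor serum suppresses lysis compared with donor serum diluted 1:1 in buffer, suspect an inhibitor or chelator.

For a quick confirmation, run the AB serum, donor serum and heated donor serum side by side at about 5, 10, 25 and 50% for 30 minutes at 37 °C. Spin and read the supernatants at 412 or 541 nm, with water, buffer and serum-only controls. Dead serum will track the heated donor sample throughout, while weak serum will show some lysis at the top end.

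For feeds that need complement, order pooled human serum sold specifically as complement-preserved, or use fresh donor serum that is ABO-compatible with your feeding cells. Clot donor blood for 30 to 60 minutes, spin cold and freeze single-use aliquots at -80 °C. Thaw quickly, keep on ice and warm only just before feeding. Test one aliquot per lot, and keep your stock separate from the culture supply.

The current serum is still fine for routine colony feeding, but flag any earlier experiments that assumed it had active complement. If it was heated, also flag any on gene expression or Wolbachia after feeding, since heating may blunt those responses. Report them as responses to a heated meal, and add a matched unheated group before generalizing to blood.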